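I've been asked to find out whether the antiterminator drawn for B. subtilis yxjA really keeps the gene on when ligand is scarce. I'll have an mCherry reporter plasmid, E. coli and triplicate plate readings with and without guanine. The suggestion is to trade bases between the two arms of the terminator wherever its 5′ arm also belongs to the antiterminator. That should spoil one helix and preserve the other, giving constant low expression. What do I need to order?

I need a graded set of mutants. Trading all seven shared pairs leaves this reporter stuck on, as does trading four or more from the loop end. The suggested construct would appear to contradict the model even if the model were right.

Why should that happen with complementarity and GC content intact? The defect remains when the aptamer is gone, so pairing with the aptamer doesn't explain it. Most likely the swaps harm the terminator itself, but how they do so is unsettled. Nor is it just their number, since termination tolerates up to six from the far end. My plan doesn't depend on the mechanism, because I can measure leakage directly.

First, I'll mark the terminator pairs whose 5′ bases also pair in the proposed antiterminator.

Second, I'll order six mutants, with one, two and three cumulative swaps from each end. This is a workable layout, though not demonstrably the best.

Third, I'll read them alongside the original switch in both media, looking for the smallest change that stays low throughout. One swap should still switch and two should lock it off. Only continued switching would justify more.

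Fourth, for any persistently bright mutant, I'll delete the aptamer and the antiterminator's upstream strand, making the same deletion in the original. I'll measure both with blank and no-terminator controls and verify that the original is dim. Extra mutant signal beyond replicate scatter means its terminator leaks, calling for fewer swaps or the other end. Equal dimness sends me looking for unintended pairing with the deleted sequence, then redesigning. This tells me where the fault lies without explaining it.

Fifth, if termination fails before anything locks off, I'll try mutating the antiterminator's upstream strand. That fallback is unproven and could confound things by changing aptamer pairing.

I won't assume these counts hold in B. subtilis itself. For our reporter, I'll order the six and stop at the smallest that locks off.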